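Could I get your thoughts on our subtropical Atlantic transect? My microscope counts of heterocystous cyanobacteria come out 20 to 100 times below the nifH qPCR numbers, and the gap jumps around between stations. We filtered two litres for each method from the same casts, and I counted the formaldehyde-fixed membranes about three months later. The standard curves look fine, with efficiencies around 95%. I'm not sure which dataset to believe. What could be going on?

Both datasets may be largely right, because they measure different things. My first suspect is the conversion from nifH copies to organisms. Every cell in a trichome carries nifH, and these cyanobacteria can have many genome copies per cell. Five cells with ten copies each already gives a 50-fold gap against trichome or heterocyst counts, and both factors vary with taxon and growth state.

Next is undercounting. Phycoerythrin can fade over three months, especially if the membranes weren't frozen and dark, and Richelia inside Hemiaulus is easily hidden by host chlorophyll. Recount a few membranes at 400x under green excitation, around 530 to 560 nm, scoring hosts with and without visible symbionts. Many apparently empty Hemiaulus would suggest missed trichomes, and DAPI may help reveal faded ones.

Third, good efficiency doesn't establish that the standards are accurate. Supercoiled plasmid can inflate estimates severalfold, so compare it with linearised, freshly quantified material. That would give a fairly constant bias, however. The het-1 and het-2 assays can also cross-react, so test each against the other's standard before summing them.

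Some of the jumping may simply be sampling noise. Ten trichomes gives roughly 30% counting error, and it is worse when they arrive together in chains.

The quickest way to separate these is to plot copies per counted cell, including vegetative cells, for each taxon, with counting intervals. A gap that grows with Hemiaulus abundance suggests missed symbionts, while scatter mainly at low counts suggests sampling. A persistent excess in bright, well-counted samples leaves polyploidy or calibration.

For now, report microscopy as a minimum abundance and qPCR as gene copies per litre, without converting one into the other. If it remains unresolved, digital PCR on a few extracts will check the calibration. Next cruise, count some filters within a day, store duplicates at −80 °C, and run qPCR on a known number of picked trichomes to estimate your own conversion. If H. hauckii still looks empty, gently crush live cells on glass and look for heterocysts. Its symbiont can fluoresce only red and be invisible on filters in North Pacific blooms, though that may not hold in the Atlantic.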